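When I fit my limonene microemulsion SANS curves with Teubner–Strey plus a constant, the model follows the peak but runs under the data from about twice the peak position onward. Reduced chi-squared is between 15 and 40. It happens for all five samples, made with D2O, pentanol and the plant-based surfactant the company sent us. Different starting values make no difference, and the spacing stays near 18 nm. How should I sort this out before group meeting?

This is most likely the normal limitation of Teubner–Strey, and your 18 nm spacing is probably fine. The model describes the peak, but its q⁻⁴ tail is fixed by the peak parameters and misses the extra area from small-scale wrinkling of the film. New starting values can't change that.

1. Refit only the peak, which is near 0.035 Å⁻¹, using roughly 0.015–0.06 Å⁻¹. Fix the background from the highest-q data and include instrumental smearing. Shift the upper limit by 20% to check that the spacing and correlation length hold steady.
2. Plot q⁴(I − background) against q. A plateau above the model's, perhaps falling away at high q, supports the missing-area explanation. A steep upturn usually means too little background was subtracted.
3. Fit the tail separately, from about 0.1 Å⁻¹, with I = P exp(−q²σ²)/q⁴ + B. On absolute scale, the area per volume is P/(2πΔρ²). This assumes your limonene is protiated, giving bulk contrast. If the surfactant has bulky sugar headgroups, they may add scattering that lowers σ and inflates the area, so quote both as apparent, and only if the tail follows this form.
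4. Look for a distinct shoulder near 0.07 Å⁻¹. That can be real local order, but multiple scattering also appears at twice the peak position and is common with such strong contrast. Suspect it if your cells were thicker than 1 mm or the transmissions were lower than the composition predicts. The test is to remeasure in a thinner cell or at a shorter wavelength, where the artefact shrinks.

If you need one curve through everything, add a Beaucage-type q⁻⁴ term that switches on above the peak, and multiply the sum by the roughness factor before adding background. Check that it returns the same spacing as the restricted fit. Don't chase a chi-squared of one, because SANS counting errors are often smaller than the systematic ones.

For group meeting, the first two steps are enough. Show one full curve with the fitted range marked, its Porod plot, and the spacing and correlation length for all five samples. Call the correlation lengths provisional until you've checked multiple scattering, which broadens the peak.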